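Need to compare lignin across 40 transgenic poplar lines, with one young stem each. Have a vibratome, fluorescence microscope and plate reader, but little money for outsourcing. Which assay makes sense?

I'd use the acetyl bromide assay for lignin content, backed up by stained sections. It needs only about 5 mg per replicate and suits your plate reader, provided that reads at 280 nm.

Take the same developmental position from each stem, preferably well lignified basal internodes, and save a piece in 70% ethanol for sectioning. Debark the rest, remove the pith, dry it and grind it finely. Wash with hot water, ethanol and acetone, since soluble phenolics also absorb at 280 nm.

In a fume hood, digest 5 mg in 1 mL of fresh 25% acetyl bromide in glacial acetic acid for two to three hours at 50°C, using glass tubes with PTFE-lined caps. The reagent reacts violently with water, so keep everything dry. Cool on ice, add 5 mL acetic acid, then carefully add 2 mL of 2 M NaOH and 0.35 mL of fresh 0.5 M hydroxylamine hydrochloride. Make up to 10 mL with acetic acid and read the clear supernatant in a quartz or compatible UV plate. Run triplicates, with a blank and wild type in every batch, and report percentages of wild type.

Cut 50 to 80 µm sections for phloroglucinol, Mäule staining and UV autofluorescence. These reveal collapsed vessels, patchy lignification and shifts in syringyl content, but are only roughly quantitative. Avoid leaning stems where possible, because tension wood lowers lignin values.

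If acetyl bromide is hard to obtain, the cysteine and sulfuric acid assay (CASA) is a good alternative at a similar scale. Klason is better for absolute values if you can spare 100 to 300 mg per replicate.

With one stem per line, treat this as a screen. Include five or six wild-type plants to establish normal variation, then propagate the outliers and save your outsourcing money for thioacidolysis on the best few.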